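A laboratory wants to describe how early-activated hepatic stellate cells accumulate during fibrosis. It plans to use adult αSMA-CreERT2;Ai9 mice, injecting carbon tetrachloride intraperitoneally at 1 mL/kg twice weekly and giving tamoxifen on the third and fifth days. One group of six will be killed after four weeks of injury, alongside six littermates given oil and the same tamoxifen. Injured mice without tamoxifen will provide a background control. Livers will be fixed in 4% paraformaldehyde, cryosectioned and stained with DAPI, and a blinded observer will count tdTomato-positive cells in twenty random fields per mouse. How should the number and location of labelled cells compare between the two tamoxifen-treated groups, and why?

The injured livers should contain many more tdTomato-positive cells, concentrated around central veins and along the fibrous septa that are starting to bridge them. Oil-treated livers should show label mainly in vessel walls, with very few cells in the parenchyma.

Quiescent stellate cells express little αSMA, so tamoxifen largely misses them in the oil group. Carbon tetrachloride is converted to damaging radicals by CYP2E1 in pericentral hepatocytes, and nearby stellate cells switch on αSMA within two to three days. Tamoxifen on days three and five catches this first wave. Recombination is permanent and inherited, so these cells and their descendants stay red as they multiply during continued injury. Cells first activated after tamoxifen has cleared remain unlabelled, so only part of the scar population will be red.

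Vascular smooth muscle also expresses αSMA, and one might wonder whether its descendants could account for the increase. They would have to leave the vessel walls and expand massively. However, this muscle lies mostly around portal vessels, away from the pericentral damage, and scar myofibroblasts in this model come overwhelmingly from stellate cells. Smooth muscle therefore adds a recognisable baseline of label to both groups without changing the comparison.

Injured mice without tamoxifen should show only sparse background labelling. The excess septal cells can thus be read as the early-activated stellate cells and their progeny.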